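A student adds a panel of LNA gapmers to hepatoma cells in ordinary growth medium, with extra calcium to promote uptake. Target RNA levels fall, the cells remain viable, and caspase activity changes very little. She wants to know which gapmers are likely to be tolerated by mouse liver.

**Do these results establish safety?**

No. Glucose supports glycolysis, which lets these cells tolerate mitochondrial damage, so hepatotoxic gapmers may give weak signals despite entering.

**What should she change?**

She should dose for two to five days in glucose-free medium with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Dependence on mitochondrial ATP makes death and caspase activation clearer.

**When can she trust the outcome?**

Evidence across gapmers is sparse, so known toxic and tolerated oligos must separate, each normalized to healthy, untreated cells in the same medium.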